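Dual-energy CT is meant to tell materials apart and measure them, using two X-ray energies. Its software may assume that everything responds to body size as iodine does. Calcium responds less, and the resulting overcorrection distorts its measured concentration.

Programs that trace blood vessels have habits too. One trained on eyes and chick membranes can invent branches inside thick skin vessels, perhaps because they look unfamiliar. Both tools treat newcomers as members of the class they know.

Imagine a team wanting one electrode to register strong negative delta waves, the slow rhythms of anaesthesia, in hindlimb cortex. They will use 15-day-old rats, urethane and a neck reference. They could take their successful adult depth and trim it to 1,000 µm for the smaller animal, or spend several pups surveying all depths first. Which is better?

The shortcut exports a setting along with its hidden assumptions. Adult cortex serves as the iodine or the training pictures, and the assumption is that the same layers generate the waves. At 1,000 µm the trace may be nearly flat, suggesting a silent cortex.

The survey is better. These pups have layers of roughly adult thickness, but their middle-layer currents have yet to mature. Their waves change sign gradually at 750–900 µm, against 400 µm in adults, and are most negative in layer VI. The team should span the cortex with a linear probe, plot 0.5–3 Hz power and polarity, and expect to settle near 1,500–1,600 µm.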